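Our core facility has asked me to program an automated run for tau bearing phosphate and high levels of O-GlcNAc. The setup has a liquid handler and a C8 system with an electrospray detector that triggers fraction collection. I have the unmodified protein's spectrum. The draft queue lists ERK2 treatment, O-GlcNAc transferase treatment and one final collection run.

A mass trigger cannot separate molecules that elute together, and phosphorylated tau shows no detectable sugar enrichment on C8. I need to reorder the queue. I will glycosylate first, collect narrow windows, and retain those with the most 203 Da additions. The others will loop through acid removal, glycosylation and collection again. ERK2 will act last on the enriched pool, followed by cleanup without selection. I give up a modest glycosylation boost of about 1.4-fold, but I keep the separation and should lose almost no phosphorylation.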